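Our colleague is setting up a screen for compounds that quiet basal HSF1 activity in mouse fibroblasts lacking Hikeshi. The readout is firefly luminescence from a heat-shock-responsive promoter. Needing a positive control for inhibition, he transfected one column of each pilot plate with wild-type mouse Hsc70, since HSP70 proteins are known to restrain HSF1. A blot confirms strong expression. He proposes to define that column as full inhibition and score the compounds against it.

Change the control plasmid before scoring anything. A strong band shows that Hsc70 was made, but these fibroblasts lack the carrier that delivers it to HSF1 in the nucleus, and abundance should not be expected to compensate. What the surplus protein can reach is cytoplasmic firefly luciferase, which relies on HSP70 for folding. The signal reflects both how fast that enzyme is made and how long it works, so the supposed inhibition control could outshine the vehicle wells and invert the scale.

The essential repair is to put a classical nuclear localization signal on Hsc70, giving it a route through importin-α/β. Validate the new control as follows.

1. Titrate it beside otherwise identical untargeted and export-tagged versions, and confirm their compartments by microscopy. Include Hikeshi re-expression as a separate way to restore repression.
2. Check what each does to the enzyme. In cells constitutively making cytoplasmic or nuclear luciferase, with or without extra chaperone, apply 25 μg/ml cycloheximide for two hours. Treated light divided by untreated light gives the fraction retained.
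3. For each plasmid amount, divide the reporter reading by that of sister wells making the identical luciferase from a constitutive promoter. Renilla may respond differently to chaperones.
4. Quantify well-expressed targets by qPCR, trying Dnajb1, Hsph1 and Hspa1a, and verify their HSF1 dependence by knockdown. Drop any that are barely detectable at rest.

Accept the control only when it lowers both light and endogenous transcripts. If a construct gives extra light, higher retention and unchanged RNA, suspect enzyme stabilization. If RNA increases too, consider true activation.

Brightening by untargeted Hsc70 is known only from GFP fusions in one human knockout cell type, read a day after transfection, and its mechanism is unproven. He should establish its direction and size in these mouse cells from his own titration.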